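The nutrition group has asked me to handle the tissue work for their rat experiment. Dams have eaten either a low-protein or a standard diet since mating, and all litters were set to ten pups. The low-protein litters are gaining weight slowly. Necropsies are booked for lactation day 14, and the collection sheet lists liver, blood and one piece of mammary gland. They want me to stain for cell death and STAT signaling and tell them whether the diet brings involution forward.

That single piece of gland is what I need to change. In mice, thoracic glands can involute while the routinely collected #4 in the same mother keeps normal markers. Rats have six pairs, and their litters likewise grow on the combined supply. One healthy piece would not let me rule out regression elsewhere. The mouse evidence is sparse and may not carry over to rats or diet, so I will check directly by making one thoracic and one inguinal position primary samples in every dam.

I will define both by teat location on a diagram, so nobody substitutes an easier neighbor. The animal staff can record pup losses and teat use from now on.

At necropsy I will photograph all six pairs in place, then remove and weigh the chosen glands. Anything unusual comes out too, along with its equivalent from a control. Every position gets separate containers, and wasted or unsuckled glands are kept.

I will fix the right side and snap-freeze the left, removing muscle and lymph nodes before freezing. If a pair is lopsided, half of each gland goes to each treatment.

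At both sites I will quantify alveoli, nuclei per area, pSTAT3, pSTAT5, cleaved caspase-3 and β-casein. Underfed rats may simply have smaller glands, so I will require alveolar loss together with rising pSTAT3 and cell death and falling pSTAT5. Good casein staining will not prove good milk delivery.

Diets get compared within each site, with one value per dam. For a regional claim, I will test whether diet alters each dam's thoracic-minus-inguinal difference.

If one site has regressed, I will check whether the pups had abandoned it and request virgin and late-pregnant tissue on matching diets, since it might never have grown fully. If neither has, I will suggest examining milk composition, ejection and nursing behavior.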